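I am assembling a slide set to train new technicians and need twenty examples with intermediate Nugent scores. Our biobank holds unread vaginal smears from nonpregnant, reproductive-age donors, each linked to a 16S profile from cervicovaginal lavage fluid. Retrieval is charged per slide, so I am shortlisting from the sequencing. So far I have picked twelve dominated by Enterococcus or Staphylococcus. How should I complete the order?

The usual shortcut converts taxa into Nugent points, but it misplaces your twelve candidates. Scarce lactobacilli suggest 4–6, whereas Enterococcus- and Staphylococcus-dominated communities most often score 0–3. You would probably be buying many low-scoring slides.

Group the profiles by reference subtype, keeping those two separate, and order a few slides from each group. Have an experienced reader score them blind, then order more from whichever groups actually yield intermediate smears. This pilot matters because the expectation rests on rare communities and needs checking for lavage. Label teaching slides by microscopy alone.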